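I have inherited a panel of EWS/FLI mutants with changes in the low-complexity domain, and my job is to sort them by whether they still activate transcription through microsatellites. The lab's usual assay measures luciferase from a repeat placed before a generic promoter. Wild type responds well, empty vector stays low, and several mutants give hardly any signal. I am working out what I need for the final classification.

These signals arise from a protein acting on a repeat stripped of its usual neighbors. A mutant that barely registers there can equal wild type on the native promoter, while working only partly at endogenous genes. I therefore cannot call anything inactive yet. I'll test every mutant on both the isolated repeat and the native NR0B1 promoter, score them separately, and label those working on only one as context-dependent. Evidence on how often this happens is thin, and either reporter can mislead, so I'll check endogenous targets by depletion and rescue.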